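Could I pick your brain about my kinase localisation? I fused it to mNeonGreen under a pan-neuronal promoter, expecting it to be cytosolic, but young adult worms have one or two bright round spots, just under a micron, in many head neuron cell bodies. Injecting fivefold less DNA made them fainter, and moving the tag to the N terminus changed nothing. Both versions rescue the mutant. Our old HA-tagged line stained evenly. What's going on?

My best bet is that mNeonGreen itself is making the spots. Although monomeric in vitro, it can form largely immobile foci this size in head neuron cell bodies, even faintly at single copy, so diluting or moving it may not help. Your even HA staining fits, and rescue only shows that enough kinase works. The spots are probably aggregates, though tag accumulating in lysosomes is possible.

Swap in monomeric EYFP (A206K), which stays diffuse on its own, keeping the promoter, linker and DNA concentration, and inject each tag alone alongside. Spots with free mNeonGreen, or an even EYFP fusion at similar expression and age, would implicate the tag. Avoid mCherry and ordinary EYFP, which also form puncta.

If both fusions form spots, overexpression is next likeliest, since diluted arrays are still multicopy, so make a monomeric EYFP knock-in.

Less likely, fixation hid a real structure in the HA line. Putting your current worms through that staining protocol would check this. If knock-in spots persist, try lysosome and Golgi markers.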